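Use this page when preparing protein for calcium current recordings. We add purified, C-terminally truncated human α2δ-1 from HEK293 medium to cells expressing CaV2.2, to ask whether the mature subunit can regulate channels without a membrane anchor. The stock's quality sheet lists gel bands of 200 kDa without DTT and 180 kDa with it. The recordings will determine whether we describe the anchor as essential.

1. Establish maturity before recording. This construct can show that downward shift while mostly uncleaved.
2. Blot for δ with and without reduction. Signal remaining in the reduced main band indicates uncleaved protein.
3. Compare reduced and unreduced masses by MALDI-TOF. Cleaved protein loses about 11 kDa plus glycans, whereas one chain loses essentially nothing. If the tests conflict, repeat with denaturant to ensure reduction.
4. If δ and mass are retained, do not conclude from unchanged currents that the anchor is essential, because missing cleavage could also explain them.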